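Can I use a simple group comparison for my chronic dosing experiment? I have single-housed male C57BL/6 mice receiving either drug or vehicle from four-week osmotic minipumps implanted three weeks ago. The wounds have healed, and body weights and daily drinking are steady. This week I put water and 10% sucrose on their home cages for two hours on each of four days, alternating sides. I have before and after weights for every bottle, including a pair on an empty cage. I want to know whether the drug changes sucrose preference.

Yes, the standard comparison fits your design.

The thing I check first in a drug and sucrose experiment is what happened just before the session. An intraperitoneal injection that the mice are not used to can send them to the water bottle, even if it contains only saline. Their sucrose intake stays about the same, but the percentage falls. People who dose that way should give vehicle on consecutive days and wait for water intake after injection to return to normal.

Your pumps deliver the dose continuously, and the surgery is weeks behind you. With no injection before the bottles go on, that preparation has nothing to correct. Analyze your records as follows.

1. Subtract each bottle's final weight from its starting weight. Check your notes for obvious leaks, applying the same exclusion rule to both groups.
2. Subtract the corresponding empty-cage loss. Mice may drink very little water in two hours, so a few drops matter.
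3. Convert grams to milliliters by dividing by density, which is about 1.00 g/mL for water and 1.04 g/mL for 10% sucrose.
4. Work out preference as 100 × sucrose volume / (sucrose volume + water volume).
5. Average the four sessions within each mouse for preference, sucrose and water. Your sample size is the number of mice.
6. Compare drug with vehicle, using Welch's t test if the distributions are reasonable or a permutation test if scores bunch near 100%. Give the size of the difference and its uncertainty.
7. Read the two volumes before describing what any difference means. A lower percentage with unchanged sucrose drinking would not be enough to claim anhedonia.

The vehicle pumps already control for surgery and for carrying an implant, so you can interpret a group difference as an effect of chronic treatment.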